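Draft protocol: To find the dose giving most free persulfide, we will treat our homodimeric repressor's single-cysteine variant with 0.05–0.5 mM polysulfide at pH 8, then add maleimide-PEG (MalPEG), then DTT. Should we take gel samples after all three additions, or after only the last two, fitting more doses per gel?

Comments: The readout assumes that a reactive tag only attaches. Such reagents can also attack fragile bonds, creating forms that pass for originals. In DNA footprinting, chemistry meant to cut at purines also cuts a thymine substitute, for unknown reasons, producing misleading bands.

Here polysulfide may join the subunits through a sulfur bridge, which labeling probably breaks. Even completely crosslinked protein can appear as PEGylated monomer that loses its PEG with DTT, so your best dose might yield little free persulfide. That pattern supports sulfur incorporation, but only unlabeled protein shows the prior form. Take all three samples.

1. Reserve an unlabeled aliquot at every dose.
2. Give the remainder 1–5 mM MalPEG, then give half of it excess DTT.
3. Run all three, unboiled, on non-reducing SDS-PAGE.
4. Calculate dimer/(dimer + monomer) from each unlabeled lane before choosing a dose.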